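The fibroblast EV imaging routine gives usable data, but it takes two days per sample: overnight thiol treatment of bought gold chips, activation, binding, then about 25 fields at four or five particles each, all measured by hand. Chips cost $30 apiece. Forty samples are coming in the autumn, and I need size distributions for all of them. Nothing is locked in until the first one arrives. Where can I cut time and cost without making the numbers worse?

I'd replace the gold with freshly cleaved mica, coated with 0.01% poly-L-lysine, then 0.2% glutaraldehyde. Bind vesicles in amine-free buffer, allowing 30 minutes per step with PBS rinses after each. Preparation takes under two hours and costs a few dollars.

The numbers may improve too. EDC/NHS on gold, at least with partly hydrophobic thiol layers, can capture fewer vesicles and flatten them more. It may also rupture or miss large ones, which no volume correction repairs.

Next, I'd raise the concentration or scan area to get 30 to 50 separate particles per field, keeping the pixel size unchanged. Five scattered fields then beat the current count. Batch grain analysis in Gwyddion, checked against existing hand measurements, replaces the clicking.

Before autumn, I'd run three preparations on both surfaces and compare volume-equivalent diameters with electron microscopy or light scattering (which overweights large particles), then fix the better-matching method for all forty.

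If dirty samples need antibody capture, gold remains useful. In that case, batching the thiol step and sputtering chips in-house would still save time and money.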